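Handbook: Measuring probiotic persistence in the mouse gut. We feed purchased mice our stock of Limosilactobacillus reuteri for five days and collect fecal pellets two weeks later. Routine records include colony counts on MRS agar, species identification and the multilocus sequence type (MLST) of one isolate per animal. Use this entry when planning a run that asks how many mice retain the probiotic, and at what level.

1. Culture every shipment before dosing and freeze the isolates. Mice can arrive with their own L. reuteri, whatever earlier deliveries showed.
2. Exclude carrier cages or house and analyze them separately. Residents may keep the probiotic out while filling the plates, making total failure resemble total success.
3. Keep sham-dosed mice from that shipment in separate cages. They can reveal carriage that screening missed.
4. Most importantly, compare recovered colonies with the stock and residents by whole-genome sequencing or a validated strain-specific PCR. MLST reads only a few conserved genes, which different strains can share.
5. Test enough colonies. With n random picks, you miss a strain at frequency f with probability (1 − f)^n, so fourteen catch a 20% minority about 95% of the time.
6. Report the proportion of mice with confirmed probiotic. Multiply each count by the matching fraction, because the total includes residents.

These are reasoned precautions drawn from limited observations of Staphylococcus aureus. Type your baseline isolates to see whether they share the probiotic's sequence type.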